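A reassuring signal will exaggerate protection whenever it can survive the damage you care about. Take additives that protect proteins against freezing. A low dose can keep light scattering flat after thawing, simply by stopping existing clumps from growing. Spin the tube and measure what remains dissolved, and you may find almost nothing. The trace never reported the thing you wanted. Now try some flies.

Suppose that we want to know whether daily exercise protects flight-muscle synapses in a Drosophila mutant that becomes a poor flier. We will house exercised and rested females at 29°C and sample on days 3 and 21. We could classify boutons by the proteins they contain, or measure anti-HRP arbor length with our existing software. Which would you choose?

Length is our scattering trace, since membrane can remain after synapses have decayed. Intact boutons are our soluble protein. If exercised flies had long arbors, we might announce protection that never occurred.

We don't know what exercise will do. We do know that arbors in such mutants often lengthen or hold steady while deteriorating, with the direction depending on background and perturbation. Synapsin and dPak loss shows the decline much more reliably.

So classify the boutons. Find them by HRP alone, set thresholds on young controls, and calculate the percentage positive for each protein. Ask whether exercise lessens the fall between the two ages, and whether flight agrees.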